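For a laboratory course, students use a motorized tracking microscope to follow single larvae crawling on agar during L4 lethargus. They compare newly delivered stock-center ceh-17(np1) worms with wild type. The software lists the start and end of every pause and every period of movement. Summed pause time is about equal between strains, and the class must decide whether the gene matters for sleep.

**How do these equal totals arise?** Pausing reflects the entire genome. The stock carries fln-2(ot611), and this or another background variant hides the mutant's quiescence deficit, however many larvae are tracked.

**What must precede a verdict?** Genotype fln-2 in every strain, including crossing males. Outcross to verified wild type, keeping np1 and discarding ot611, then track all three lines under identical conditions.

**What can the existing tracks reveal?** Test whether longer movement predicts longer subsequent sleep, comparing slopes between genotypes with bouts grouped by animal. This response is impaired before and after outcrossing.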